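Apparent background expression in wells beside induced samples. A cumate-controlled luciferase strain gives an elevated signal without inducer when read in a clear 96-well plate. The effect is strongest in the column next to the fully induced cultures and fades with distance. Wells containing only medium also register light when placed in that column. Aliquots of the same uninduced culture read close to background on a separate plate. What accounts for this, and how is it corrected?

This is optical crosstalk. Light from the induced wells travels through the clear plastic, which explains why even plain medium registers a signal. The separate plate shows that the promoter has little leak.

1. Use solid white, opaque plates, or black ones if the signal is very bright. If OD is needed, measure it in a separate clear plate.
2. Leave one or two empty columns between bright and dim samples, or read uninduced controls separately.
3. Optimize the read height and use the reader's crosstalk aperture, if available.
4. Confirm that medium beside a bright well now reads near background.

White plates can glow after exposure to room light, so keep them dark for ten minutes before reading. Repeat the affected measurements, since subtracting one blank cannot correct position-dependent spillover.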